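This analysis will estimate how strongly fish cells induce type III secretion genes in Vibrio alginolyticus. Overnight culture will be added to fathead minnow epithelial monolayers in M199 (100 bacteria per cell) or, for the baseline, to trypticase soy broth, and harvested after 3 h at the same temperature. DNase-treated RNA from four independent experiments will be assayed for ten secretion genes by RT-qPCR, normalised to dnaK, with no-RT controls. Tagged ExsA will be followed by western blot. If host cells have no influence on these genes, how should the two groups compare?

The obvious expectation is that, if host cells have no influence, the two groups will match, with fold changes near one for all ten genes and similar ExsA bands. Any consistent rise on the monolayers would then be credited to the fish cells.

That requires the cells to be the only relevant difference, but the bacteria are also in different media. Trypticase soy broth is a rich digest of casein and soy, whereas M199 is a defined medium with different nutrients, buffering and concentrations of calcium, magnesium and iron. Could that move these genes enough to matter? It could. The ExsA system in vibrios responds to such conditions, and tissue-culture medium alone can induce type III secretion genes in close relatives. Three hours is ample for both transcripts and protein to accumulate, so the medium could produce a rise of the same size and direction as the one we hope to attribute to the host.

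None of the planned checks separates these causes. Every monolayer sample contains M199 and no baseline sample does, so four experiments would reproduce a medium effect four times. The no-RT controls only detect residual DNA, normalising to dnaK cannot remove real induction, and ExsA could rise through either route.

We will therefore add bacteria in M199 without fish cells, matching the inoculum, serum content, vessel, atmosphere and incubation time. Comparing this group with broth will measure the effect of the culture conditions, and comparing the monolayers with this group will measure what the cells add.

The original two groups need not match even if host cells do nothing, and expression may well be higher in M199. Only an increase over cell-free M199 will be reported as induction by fish cells.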